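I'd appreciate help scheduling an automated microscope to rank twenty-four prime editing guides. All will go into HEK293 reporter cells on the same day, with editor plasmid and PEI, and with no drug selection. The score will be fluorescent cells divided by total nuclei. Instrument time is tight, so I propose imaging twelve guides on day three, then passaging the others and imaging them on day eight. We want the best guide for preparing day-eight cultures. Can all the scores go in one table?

A combined table would flatter the first twelve guides and could make you discard your best one. In unselected HEK293 reporter cells, the edited fraction declines considerably after day three of a transient transfection, most markedly with PEI. It does so even though the correction is heritable and sorted, recovered cells grow at the normal rate. Your microscope will be counting that same changing population.

1. Use FuGENE 6, Lipofectamine LTX or TransIT-LT1 instead of PEI. This improves editing and softens the decline without removing it.
2. Stagger the transfections so that each set reaches day eight during an available slot, and keep passaging and image thresholds identical.
3. Image replicate wells of your finalists at both 72 hours and day eight. A decrease beyond well-to-well scatter means the early score overstates the usable yield.

If you later need long-running cultures, integrate a selectable editor under CAG rather than CMV, and verify its expression before rejecting a low-scoring guide.

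Build the ranking from day-eight images for all twenty-four.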